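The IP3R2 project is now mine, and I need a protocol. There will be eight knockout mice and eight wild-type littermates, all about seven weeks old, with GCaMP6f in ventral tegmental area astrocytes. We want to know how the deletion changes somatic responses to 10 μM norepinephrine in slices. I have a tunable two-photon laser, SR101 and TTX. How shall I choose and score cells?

I'll be looking for cells with the very signal that the mutation is supposed to weaken. Whenever visibility depends on the outcome, the feeblest cases drop out and the groups look more alike. Reducing the survivors to yes or no then conceals any partial loss among them.

Resting GCaMP6f is barely visible at 920 nm, so outlining whatever lights up would favour my strongest knockout cells. And I can't assume that the difference will be all or nothing. Here about 90% of knockout somata may respond, probably because other IP3 receptors release calcium. A tally could suggest no phenotype at all.

I'll choose expressing, SR101-positive somata at 820 nm, where brightness doesn't depend on calcium, then switch to 920 nm for three baselines and three minutes of drug in TTX. Wild types go first. Nearly all their somata can respond, but labs are at odds, without a known cause, and even 40 μM may do nothing visible. Only after confirming responses will I compare peak ΔF/F0 and area in the minute following onset, against a pre-drug baseline. I'll also overlay traces to test the thinly supported expectation that knockouts hold a plateau at about one third the height of wild-type oscillations.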